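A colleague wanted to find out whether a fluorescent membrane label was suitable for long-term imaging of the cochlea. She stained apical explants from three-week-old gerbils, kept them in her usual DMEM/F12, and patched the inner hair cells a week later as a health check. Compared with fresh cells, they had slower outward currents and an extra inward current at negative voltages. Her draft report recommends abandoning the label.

The label has not been shown to cause this. Such cells remain recordable for at least eight days, but unlabelled ones also lose fast BK by roughly day 5 and recover immature I_K1, around 100 pA by day 8. She should repeat the work with labelled and unlabelled explants cultured equally long, keeping the fresh reference. Adding about 2.2 mM HEDTA, checked to give 40 µM free calcium, will increase resting transducer current and help maintain BK. Evidence on the extent of protection is thin, so her unlabelled cultures must establish the baseline.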